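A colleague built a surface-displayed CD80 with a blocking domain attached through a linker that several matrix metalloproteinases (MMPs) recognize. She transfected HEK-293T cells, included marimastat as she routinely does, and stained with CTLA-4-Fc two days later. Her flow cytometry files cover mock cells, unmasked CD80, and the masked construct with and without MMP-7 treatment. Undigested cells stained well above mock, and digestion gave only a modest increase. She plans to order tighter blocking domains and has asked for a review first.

These data cannot yet convict the blocking domain. HEK-293T makes MMP-2 and MMP-11, along with membrane-anchored MMP-15, -16 and -17, and can almost fully activate a protein carrying such a permissive linker. Marimastat reduces that activation but should not be trusted to abolish it. A good mask could therefore give exactly this staining. I recommend the following work.

First, replace the linker with one of equal length that is cut by 3C protease, which the cells lack. If both versions stain without enzyme, redesign the mask. If only the MMP version does, suspect the host.

Second, for complete masking, move to cells lacking all five MMPs. This is the change that matters most. Obtain a line, or electroporate Cas9 with three guides per gene, sort single cells, and sequence all five loci in every candidate. Budget at least several weeks. Confirm that the clone displays unmasked CD80 as well as its parent does, and use knockout cells in any later cell-based readout.

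Third, transfect at about 70% confluence, replace the medium with Opti-MEM at 24 hours, and collect at 48 hours. While waiting for clones, she can titrate marimastat from transfection onward, take the lowest nontoxic dose at which background plateaus, and wash it out just before a short digestion. That will give only partial masking.

Finally, normalize staining to expression and compute leak as (undigested − mock)/(unmasked − mock). Success means that leak matches the 3C version and digestion brings staining close to unmasked CD80. She should also tag the mask and run a western blot, where a smaller CD80 band lacking the tag in undigested cells indicates early cleavage.

Support for the knockout is limited, experience differs among labs, and it is unknown whether every deletion is needed. She should let these checks decide whether it works for CD80.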